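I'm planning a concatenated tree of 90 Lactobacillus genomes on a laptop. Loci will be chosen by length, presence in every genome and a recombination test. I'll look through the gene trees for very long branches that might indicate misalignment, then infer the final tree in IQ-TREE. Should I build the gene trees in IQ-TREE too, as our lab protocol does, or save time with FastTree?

Swapping a program inside an established protocol raises the question of whether any decision depends on that program's numbers. A fixed threshold can mean something quite different once another method supplies the scores. FastTree's branch supports run much higher than IQ-TREE's, probably because its model fits less well, so a mean-support cutoff that ordinarily drops half the loci may drop hardly any.

For that to hurt you, though, support has to decide which loci stay. Your criteria are length, presence and recombination, and your inspection concerns branch lengths. None of these reads a support value.

Take FastTree, then, with nothing to recalibrate. Run `FastTree -nt -gtr -gamma` in double precision, examine the alignments behind any unusually long branches, and give the concatenation to IQ-TREE with model selection and several independent searches.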